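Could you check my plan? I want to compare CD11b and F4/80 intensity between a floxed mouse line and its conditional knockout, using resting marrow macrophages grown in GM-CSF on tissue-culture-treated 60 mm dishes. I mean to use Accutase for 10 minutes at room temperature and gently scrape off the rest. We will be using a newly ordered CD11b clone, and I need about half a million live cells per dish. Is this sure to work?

A hasty analysis would treat both markers as unaffected by harvesting simply because you avoided the incubator. Your method gives CD11b comparable to an EDTA harvest in these cells, but F4/80 and some subset frequencies still differ moderately. The CD11b agreement also isn't guaranteed for another antibody clone.

You have nevertheless chosen the right course. Five minutes of Accutase at room temperature followed by 10 at 37°C shifts CD11b somewhat, and your plan avoids that. Confirm it in your hands as follows.

1. Seed replicate pairs of dishes from each genotype, with both dishes in a pair coming from the same marrow.

2. Remove the medium from the first dish, rinse with PBS, and add Accutase. Leave it for 10 minutes entirely at room temperature, then gently scrape off the remaining cells. Don't extend or warm the digestion for stubborn dishes.

3. Rinse its partner, give it EDTA for 15 minutes on ice, and scrape. This takes force, so expect only about 70% viability and seed accordingly.

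4. Count total and live cells. Room-temperature recovery may not match the warm method's, so this is where you learn whether one dish supplies your half million.

5. Stain equal cell numbers with a viability dye, your new CD11b clone, and F4/80. Acquire them with the same settings.

6. Compare each marker between harvests within matched live-cell gates. A gap larger than the scatter among replicates means that the readout depends on harvesting. It won't tell you which value is right, since EDTA is an imperfect reference.

If a marker disagrees, report that and see whether the genotype effect holds under both harvests. If yield is short, pool more dishes. Once CD11b agrees with your new clone, run the full experiment with the room-temperature digestion for both genotypes.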